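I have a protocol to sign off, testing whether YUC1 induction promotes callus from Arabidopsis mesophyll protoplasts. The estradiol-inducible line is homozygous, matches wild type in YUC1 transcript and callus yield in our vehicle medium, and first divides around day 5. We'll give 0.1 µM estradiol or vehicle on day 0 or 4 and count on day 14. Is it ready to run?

The line serves as its own negative control, so everything rests on its resting state. Where a supposedly idle gene stays partly active and cells respond to small amounts, the control already shows the effect. Some YUC1 lines make extra callus this way, which makes induction look ineffective.

For that to happen here, our uninduced cultures would have to exceed wild type. They match it in both expression and phenotype, in the medium we'll be using. Vehicle wells therefore give a sound baseline, and induced versus vehicle answers the question.

I'll approve it as written. The two dosing days already cover plating and the period just before division. We'll plate equally, hold DMSO at 0.1%, and compare each induced well with its same-day vehicle well over three isolations.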